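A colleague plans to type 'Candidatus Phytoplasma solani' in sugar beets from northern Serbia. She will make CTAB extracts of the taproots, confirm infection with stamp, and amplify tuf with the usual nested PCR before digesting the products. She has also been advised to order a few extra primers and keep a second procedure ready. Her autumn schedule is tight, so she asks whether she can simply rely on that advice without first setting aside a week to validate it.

Yes, she can adopt it without a pilot. In beet taproots from the Pannonian Plain, which is what she will have, Tuf1f/Tuf1r followed by fTufAy/rTufAy leaves nearly half of infected sugar beets with a faint band or none. The advice is to put those extracts through a semi-nested PCR, with fusAF1/tufBR1 in round one and fusAF2/tufBR1 in round two, and this brings back about nine in ten. Her own percentages may differ, but the routine gels, with their ordinary controls, will show that as she goes.

The part to keep unchanged is the order of work. The semi-nested system is unproven as a sole assay, so the standard PCR stays first, and any clear band from it is good for typing.

Products from both routes get one HpaII digest and a separate TaiI digest. On 8% polyacrylamide, next to references for each type, these tell tuf-a, tuf-b and tuf-d apart.

She should buy both primer sets now and spend the spare week on rerunning every weak or negative extract.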